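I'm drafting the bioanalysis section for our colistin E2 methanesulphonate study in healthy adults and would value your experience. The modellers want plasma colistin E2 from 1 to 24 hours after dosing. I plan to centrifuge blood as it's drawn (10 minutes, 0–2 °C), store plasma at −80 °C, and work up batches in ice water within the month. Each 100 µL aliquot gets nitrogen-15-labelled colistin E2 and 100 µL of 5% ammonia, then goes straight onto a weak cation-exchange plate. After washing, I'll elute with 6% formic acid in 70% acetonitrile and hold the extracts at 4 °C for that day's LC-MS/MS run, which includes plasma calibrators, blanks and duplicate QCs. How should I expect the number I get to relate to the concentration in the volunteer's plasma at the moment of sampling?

My first concern is that the methanesulphonate keeps hydrolysing after the blood is drawn, and any colistin E2 formed then is indistinguishable from what was circulating. The labelled standard corrects for extraction losses and ion suppression, but not for this. If prodrug exceeds colistin by roughly five- to tenfold in the earliest samples, I'd need about 1–2% conversion for a 10% overestimate. Later samples are more forgiving because the prodrug clears faster.

Would this handling allow that much? Hydrolysis is favoured by warmth, time and acid, and all the sulphomethyl groups must come off to give the measured molecule. Immediate cold centrifugation, under a month at −80 °C and work-up in ice water leave little opportunity. The ammonia exposure is also cold and brief, so I'd expect conversion to stay below that level.

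The 6% formic acid gives me more pause, since prodrug reaching the eluate could convert while awaiting injection. But the order of steps is protective. The prodrug is anionic under the alkaline loading conditions, as is the sorbent, so it should largely pass through or wash away before meeting acid. Some partly hydrolysed species might be retained, but holding extracts at 4 °C for a same-day run limits their contribution.

So I'd expect your number to reflect total (bound plus unbound) formed colistin E2 at the moment of sampling, within ordinary assay error, conventionally ±15%, or ±20% at the quantification limit. Any residual bias should be small, upward and most evident around one hour, and I wouldn't ask the modellers to correct for it. Since colistin-only QCs cannot show conversion, I'd document it in validation with plasma spiked with prodrug at the expected peak, allowing for any free colistin in that material.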